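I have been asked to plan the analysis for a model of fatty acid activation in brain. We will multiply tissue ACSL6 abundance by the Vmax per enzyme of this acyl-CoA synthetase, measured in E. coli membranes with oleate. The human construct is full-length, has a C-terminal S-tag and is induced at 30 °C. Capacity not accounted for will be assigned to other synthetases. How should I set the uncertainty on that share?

The multiplication transfers a property of an engineered molecule to a natural one. Attachments bring bulk and surfaces of their own, which can change a molecule's contacts in ways that replicate scatter never shows. Probes for finding a drug's RNA targets suffer from this. A built-in capture tag can pull down so much stray RNA, probably by weak binding, that the true target is lost.

My equivalent is the S-tag, though I expect it to obstruct, if anything. Too low a Vmax would shrink ACSL6's share and hand the difference to other enzymes. A short C-terminal tag can make ACSL6 roughly ten times less active than an N-terminal tag does, probably by restricting a domain needed for catalysis. Since findings across labs are mixed, I can neither ignore this nor just multiply by ten. Published values from C-terminal fusions won't settle it either.

Before calculating intervals, I will request N-terminally His-tagged enzyme with a native C-terminus, and untagged enzyme. We will express both separately from the current construct, quantify all three with one anti-ACSL6 antibody, and compare Vmax and Km. If they differ, the model gets the untagged values, with uncertainty from independent preparations.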